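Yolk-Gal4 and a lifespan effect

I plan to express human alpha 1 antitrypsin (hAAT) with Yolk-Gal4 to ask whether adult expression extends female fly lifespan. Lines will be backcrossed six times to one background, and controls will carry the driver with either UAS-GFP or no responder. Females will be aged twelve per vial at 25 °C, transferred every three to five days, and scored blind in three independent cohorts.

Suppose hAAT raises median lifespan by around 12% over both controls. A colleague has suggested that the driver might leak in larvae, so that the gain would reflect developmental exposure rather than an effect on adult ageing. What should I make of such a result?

Consider what one of your females experiences as she develops. Yolk-Gal4 uses yolk protein regulatory sequences, which respond to female sex determination and the hormonal state of the adult fat body. As a larva she carries the construct, but that programme is off. It comes on around the first days after eclosion, and her fat body then makes hAAT and presumably secretes it into the haemolymph.

For your colleague's explanation to hold, the driver would have to fire outside that programme, make enough hAAT to alter development, and leave a benefit that survives metamorphosis and appears weeks later. That trace exposure would also have to matter more than the strong, sustained expression she gets as an adult. An insertion can show stray activity, but nothing here suggests it, and this chain of events is unlikely.

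Once she is an adult, she spends three to five days on each vial of food, which softens if larvae are working it. If hAAT reduced egg laying, her vial might stay cleaner and she might avoid some sticky deaths. To produce a 12% shift in the median, roughly a week, those accidents would have to be common and strongly unequal between genotypes. With twelve females per vial and regular transfers, that is unlikely, and you would see it while scoring. Meanwhile, the GFP control experiences both Gal4 and foreign protein production, and six backcrosses remove most background differences.

I would read the result as evidence that hAAT expressed from the adult fat body extends female median lifespan by about 12% under your conditions, with the mechanism still open. Larval leak is not a good reason to withhold that conclusion or redesign the experiment. If your colleague wants reassurance, look for fluorescence in larvae and pupae from the GFP cross you already have.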